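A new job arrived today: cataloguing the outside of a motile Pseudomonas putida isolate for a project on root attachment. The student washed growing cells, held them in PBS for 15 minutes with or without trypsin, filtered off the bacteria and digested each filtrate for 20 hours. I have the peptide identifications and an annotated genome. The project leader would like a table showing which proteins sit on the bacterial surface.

I could subtract the untreated list and call the remainder surface proteins, but that assumes exported proteins reach both filtrates equally. Washed cells may leave almost no detectable exported protein in buffer over such a short time. Adding trypsin might stimulate export, free cell-associated material, or produce peptides that pass through handling better than whole proteins. Digesting the control afterwards cannot recover something that never reached the filtrate.

So my first task is annotation. I will assign each hit to an anchored, secreted or cytoplasmic class, and only then compare treatments. If FlgM or another soluble exported protein is trypsin-only, its entry will read "protease-dependent recovery; surface location not established."

Next I will see whether those proteins follow ribosomal proteins and elongation factor Tu across samples, as they might if cells had burst.

The evidence for this behaviour is thin and comes from Salmonella, so I cannot assume that this isolate shares it. For any important candidate, I will immunoblot pellets and supernatants, and spike intact protein into a control before filtration to measure losses.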